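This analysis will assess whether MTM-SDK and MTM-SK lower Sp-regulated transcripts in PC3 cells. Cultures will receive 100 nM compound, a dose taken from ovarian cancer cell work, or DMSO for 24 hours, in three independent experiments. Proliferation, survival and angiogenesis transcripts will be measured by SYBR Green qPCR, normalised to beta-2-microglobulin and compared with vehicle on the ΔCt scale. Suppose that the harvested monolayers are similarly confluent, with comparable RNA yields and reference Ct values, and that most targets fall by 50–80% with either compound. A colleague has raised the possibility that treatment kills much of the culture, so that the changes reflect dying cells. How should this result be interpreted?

Let's work out what extensive killing would look like. The dose was borrowed from another cell type, so toxicity in PC3 is a fair question. But if much of the culture had died, we would expect thinner monolayers and less RNA, and probably later reference Ct values. We see none of those, and detached cells would largely have been discarded with the medium.

Could attached cells be dying unnoticed? Some could, but for a silent subpopulation to produce a 50–80% fall, at least half to four-fifths of the cells would have to lose their target transcripts while keeping their attachment, total RNA and beta-2-microglobulin message. That is unlikely. Early stress or later apoptosis remains possible, but neither amounts to a mostly dead culture at harvest.

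We should also ask how specific the effect is. These compounds bind GC-rich DNA, so lower Sp-driven transcription is the expected mechanism. However, a fairly long-lived reference message could stay steady during broader transcriptional inhibition. That limits what we can claim about selectivity, although the target decreases themselves would still be real.

We should read this as both compounds lowering these Sp-regulated transcripts in a largely intact PC3 culture, by about 1 to 2.3 cycles on the ΔCt scale at 100 nM and 24 hours. Widespread death is not a credible explanation given the harvest data. If we later want to claim direct, selective Sp inhibition, we can add Sp1 promoter occupancy and some short-lived, Sp-independent transcripts.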